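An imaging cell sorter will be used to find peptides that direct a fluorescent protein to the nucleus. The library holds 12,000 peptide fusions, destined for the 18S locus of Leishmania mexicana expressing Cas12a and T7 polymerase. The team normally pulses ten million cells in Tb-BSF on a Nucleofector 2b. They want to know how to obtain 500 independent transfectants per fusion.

Sorted cells only copy the original integrants, so cells pulsed × efficiency must reach six million. Routine Tb-BSF cuvettes supply thousands each. Pairing Cas12a cutting with the Lonza Basic Parasite Nucleofector kit raises efficiency roughly 20-fold, to about 1%. At 10⁸ cells each, six cuvettes therefore suffice.

In each kit cuvette, pulse the cells once on X-001 in 100 µL of kit reagent plus 20 µL containing 10 µg each of linearized donor and 18S crRNA template. Supporting evidence is limited, so confirm the rate by limiting dilution in a pilot.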